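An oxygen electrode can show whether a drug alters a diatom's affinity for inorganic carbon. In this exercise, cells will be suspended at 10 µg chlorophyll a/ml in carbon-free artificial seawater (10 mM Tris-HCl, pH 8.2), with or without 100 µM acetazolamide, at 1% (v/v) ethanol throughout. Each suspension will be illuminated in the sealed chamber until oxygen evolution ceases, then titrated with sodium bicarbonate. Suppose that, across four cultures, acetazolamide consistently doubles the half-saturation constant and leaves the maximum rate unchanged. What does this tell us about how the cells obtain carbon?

I am measuring net oxygen production, so anything that slows photosynthesis could look like carbon limitation. Could the ethanol be responsible? At 1% it might shift respiration or membrane permeability somewhat, but both suspensions contain it. To create this difference, it would have to interact strongly with the drug, and only at low carbon, which seems unlikely. General drug toxicity also fits poorly, because saturating bicarbonate restores the full rate.

I also wonder whether acetazolamide acts inside the cells. It crosses membranes poorly, so during a short assay the surface carbonic anhydrase is much the likelier target. At pH 8.2, under roughly 1% of inorganic carbon is CO2, and uncatalysed replenishment from bicarbonate is slow. If the cells gained nothing from an external enzyme, I would expect the curves to overlap.

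I therefore read the result as evidence that external carbonic anhydrase helps these cells obtain carbon when it is scarce, most likely by regenerating CO2 from bicarbonate at the cell surface. Inhibiting it halves their apparent affinity while leaving photosynthetic capacity intact. Direct bicarbonate transport may operate alongside this route, and the twofold shift does not tell me what share each supplies.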